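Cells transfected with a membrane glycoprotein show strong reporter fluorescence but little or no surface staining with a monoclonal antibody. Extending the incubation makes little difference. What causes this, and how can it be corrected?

Most often the protein is being made but retained in the ER, or it reaches the surface in a form that the antibody can't recognize. The reporter proves transfection, but unless it is fused to the glycoprotein, it says little about whether that protein is made. Extra time rarely fixes any of these.

The quickest test is to stain intact and permeabilized cells side by side, with mock cells and a known positive. Detach with EDTA, since trypsin can remove the epitope, and confirm that the antibody recognizes an extracellular region of the native protein.

Staining only after permeabilization suggests retention, which a predominantly Endo H sensitive band would support. Check the signal peptide and membrane anchor, coexpress any required partner subunit, and move a fused reporter or tag that could disturb folding. Using less DNA and growing at 30 to 32°C can also help. If the protein is Endo H resistant, it may be reaching the surface and being rapidly internalized, in which case mutating endocytosis motifs or shortening the cytoplasmic tail often raises surface levels.

If both stains are negative, blot the lysate with an independent antibody. When protein is present, suspect the monoclonal, whose epitope may be missing from your variant, covered by glycans or dependent on processing. Try another clone or a polyclonal. If the known positive also fails, check the antibody concentration and the secondary first.

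When the blot is negative too, sequence the whole insert and check the Kozak sequence and reading frame. Some viral genes need codon optimization, and native HIV env needs Rev. Check the medium as well, because a shed or unanchored protein will end up there.

If the result remains ambiguous, surface biotinylation or a small extracellular tag will measure surface delivery independently of the monoclonal. Put an N-terminal tag after the signal peptide cleavage site so that it stays on the mature protein.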